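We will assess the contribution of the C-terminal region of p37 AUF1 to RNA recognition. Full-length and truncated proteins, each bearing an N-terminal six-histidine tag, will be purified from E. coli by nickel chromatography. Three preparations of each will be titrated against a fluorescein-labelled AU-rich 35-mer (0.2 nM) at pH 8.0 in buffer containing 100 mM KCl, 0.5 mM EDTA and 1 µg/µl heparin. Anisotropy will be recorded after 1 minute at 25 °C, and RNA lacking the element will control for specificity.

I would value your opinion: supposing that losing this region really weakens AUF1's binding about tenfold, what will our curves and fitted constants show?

Whether a tenfold difference shows up depends first on the probe being dilute enough. If the dissociation constant were well below 0.2 nM, you would mainly be titrating RNA, which would compress the difference. AUF1 binds good AU-rich targets at roughly nanomolar concentrations, so depletion should be modest and can be included in the fit. Heparin competes for the protein, making the constants specific to your buffer, but it also suppresses nonspecific binding.

The tag could in principle add electrostatic contacts with RNA. At pH 8.0, however, its histidines are almost entirely uncharged, and EDTA limits bridging by residual nickel. Both proteins also carry it at the same end, away from the deletion in sequence. It would have to affect them differently by severalfold to mislead you, which is unlikely.

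One minute would be too short if complexes persisted for many minutes. AUF1 binding to flexible, single-stranded RNA should be dynamic, with exchange over roughly seconds to tens of seconds, so I expect readings close to equilibrium. Rereading one low-concentration point a few minutes later would confirm that.

You should see anisotropy rise with both proteins, with the truncated protein's curve shifted about one log unit towards higher concentration and little response from the control RNA. Its apparent dissociation constant should be about ten times larger, for example 20 nM against an illustrative 2 nM. Its plateau may be lower because the complex is smaller or more mobile, so fit the amplitudes separately and titrate to roughly micromolar protein. A 35-mer can accommodate successive AUF1 dimers, so use a two-step model if the residuals call for it. If the deletion mainly affects one step, the shift will be concentrated in that phase and its constant.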